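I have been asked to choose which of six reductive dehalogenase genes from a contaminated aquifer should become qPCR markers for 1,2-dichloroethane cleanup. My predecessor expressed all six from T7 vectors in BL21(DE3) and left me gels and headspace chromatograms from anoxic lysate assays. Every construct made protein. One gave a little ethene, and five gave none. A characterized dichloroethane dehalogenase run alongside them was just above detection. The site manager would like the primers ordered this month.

The known enzyme barely worked, so those five blanks cannot rule anything out. These proteins need cobalamin and two [4Fe-4S] clusters, and BL21(DE3) can make a good band with little active enzyme in it. Ordering primers now could mean overlooking the gene that matters most.

I would try a strain engineered for iron-sulfur assembly first if we had one. With our stock strains, my order of work is this.

1. I'll reclone the known enzyme under trc in DH5α. This is where I expect the largest gain, even with native B12 transport alone.
2. I'll add btuCEDFB on high-copy pRSFDuet. Its T7 promoters are no reason to return to a DE3 host, since it can about double cobalt loading and activity in DH5α. Why it does so is unsettled.
3. Cultures will grow in aerated rich medium and receive 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, I'll chill them, purge with nitrogen, add iron and cysteine, and induce overnight at 15 °C with 1 mM IPTG. Everything afterward stays anoxic.
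4. Support for this host choice is thin, so I'll put the same plasmids in BL21(DE3) and also test empty pRSFDuet. I'll rank them by ethene per amount of cells, using titanium(III) citrate and methyl viologen.
5. Once the control gives a strong signal, I'll repeat all six candidates in the winning system.
6. I'll purify each and compare it with full loading, which is one cobalt, eight irons and eight acid-labile sulfides. Occupancy is moles of cobalt over moles of enzyme, and specific activity divided by occupancy estimates the activity of the cobalamin-loaded fraction.

Loading can differ severalfold between enzymes made the same way, so any inactive, poorly loaded candidate stays marked as unresolved. I'll tell the manager that the marker choice has to wait for the repeat screen.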